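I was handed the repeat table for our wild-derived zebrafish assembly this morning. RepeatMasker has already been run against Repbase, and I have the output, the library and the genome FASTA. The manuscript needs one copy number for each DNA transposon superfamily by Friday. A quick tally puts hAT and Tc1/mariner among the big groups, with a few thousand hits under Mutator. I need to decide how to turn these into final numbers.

My tally only echoes what the library calls things. Repbase has carried zebrafish Mutator entries without transposase support, so that whole row could be spurious, however carefully I merge fragments.

I'll pull the consensuses from our release, translate all six frames, and align them with independently trusted transposases, looking for the claimed superfamily's three catalytic residues and flanking blocks. Families lacking the domain count only if their ends and target site duplications tie them to a validated family. If no Mutator family survives, I'll enter "none confirmed" and footnote the raw tally, without claiming absence.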